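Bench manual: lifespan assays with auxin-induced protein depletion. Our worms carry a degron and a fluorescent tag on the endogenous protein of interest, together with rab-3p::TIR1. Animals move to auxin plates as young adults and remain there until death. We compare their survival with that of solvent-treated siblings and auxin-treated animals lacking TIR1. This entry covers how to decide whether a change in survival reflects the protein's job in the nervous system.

1. Establish where TIR1 acts throughout life before naming a tissue. Depletion follows the promoter, and rab-3 transgenes can acquire intestinal expression around day 5 of adulthood. This is known from a few reporter and sid-1 rescue lines, so test each TIR1 line yourself.

2. Inspect a rab-3 reporter at adult days 1, 5 and 10, and later if practical. Use untagged worms of each age to establish gut background.

3. At those ages, measure the tagged protein in neurons, intestine, hypodermis and muscle, with and without auxin. This is the decisive check, because TIR1 too faint to see may still degrade its target.

4. Keep the control lacking TIR1 to detect effects of auxin itself. It cannot expose misplaced TIR1 activity, since it has none.

5. Deplete the protein with an intestinal TIR1 driver, validated in the same way. A comparable survival change means the gut could account for the finding. No change despite confirmed depletion supports neurons.

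6. Without verification in aged animals, record "neurons, intestine or both," because a clean result on day 1 covers little of the assay.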